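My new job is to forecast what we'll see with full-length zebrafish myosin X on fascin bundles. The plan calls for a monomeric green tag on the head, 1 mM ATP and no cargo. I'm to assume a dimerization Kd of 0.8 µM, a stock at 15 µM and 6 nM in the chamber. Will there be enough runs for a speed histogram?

There are two concentrations here, far above and far below Kd, and nothing about the time between them. Partners that bound in a crowded solution don't let go the instant it is thinned out. How long they hold on is a kinetic question, and borrowing a typical on-rate would only disguise a guess.

I calculate 85% of chains paired in the stock and about 1.5% after equilibration. If I forecast from the second number, I could be low by more than fiftyfold and talk us out of a workable experiment. Autoinhibition doesn't justify predicting a blank either, because an active minority would be enough.

The well-characterised full-length myosin X does give plenty of runs, without cargo or an added zipper, when taken from concentrated stock to nanomolar just before loading. Its dimers probably linger. I can only suspect that the fish protein's will too, so my forecast is that runs are plausible and may depend on prompt loading.

I'll have the chamber ready, dilute from 15 µM at the last moment and start at 5–10 frames per second. Then I'll score runs per actin length per minute in successive unbleached fields, alongside a dilution left on the bench. If carryover is helping, the fresh one should score higher.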